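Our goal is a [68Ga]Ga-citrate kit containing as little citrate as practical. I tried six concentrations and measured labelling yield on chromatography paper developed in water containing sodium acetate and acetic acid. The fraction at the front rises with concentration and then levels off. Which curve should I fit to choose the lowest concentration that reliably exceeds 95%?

Remeasure before fitting. In this paper system, uncomplexed gallium may appear both near Rf 0.2 and underneath citrate at 0.95, making an inadequate formulation look sufficient. Evidence across labs is mixed, so test plain eluate on both paper and iTLC-SG.

Repeat the series using iTLC-SG with acetate, once controls place free gallium near 0.1 and product near 0.9. Take yield as the product's share of total counts. Add an iTLC-SG strip in acid-citrate-dextrose, whose origin reveals colloid. Then fit a saturating curve and choose the lowest concentration whose lower prediction bound exceeds 95%.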